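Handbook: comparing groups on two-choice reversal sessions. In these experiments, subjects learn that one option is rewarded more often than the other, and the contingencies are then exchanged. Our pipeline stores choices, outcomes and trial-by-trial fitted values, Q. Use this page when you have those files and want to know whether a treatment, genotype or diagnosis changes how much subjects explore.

Separate returns to the earlier favourite from other lower-valued choices before calling anything exploration. Stronger habit increases those returns by itself.

1. Define "old" from each subject's pre-reversal choices, because habit follows what was actually chosen.
2. Do not rely on a late analysis window. Values can be relearned dozens of trials before habit fades.
3. Using pre-choice values after reversal, report P(old chosen | Q(old) < Q(new)) and P(new chosen | Q(new) < Q(old)) with their trial counts. The first blends habit and exploration. The second opposes habit, but is sparse and can reflect quick relearning.
4. Score the plateau preceding reversal, where habit supports the better option. General randomness should show here as well, while an excess limited to old after reversal points to habit or slow relearning.
5. Refit the session with a running average of past choices as an extra predictor, estimating its update rate. A previous-trial term alone misses slow habits.
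6. Put simulated habit-only and randomness-only group differences through the pipeline on your schedule, because these steps are unvalidated. If they look alike, write "lower-value choice rate" and state both interpretations.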